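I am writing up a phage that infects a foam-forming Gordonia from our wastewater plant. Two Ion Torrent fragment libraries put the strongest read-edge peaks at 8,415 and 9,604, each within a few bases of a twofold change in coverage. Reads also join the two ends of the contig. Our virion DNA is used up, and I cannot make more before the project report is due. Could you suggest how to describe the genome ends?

You can meet the deadline by reporting an estimate. I would write: "The data support a direct terminal repeat from approximately 8,415 to 9,604. Its length of 1,190 bp is a likely minimum. Neither terminus has been confirmed, and either could lie roughly 75 bp further out."

The caution is needed because your peaks, coverage changes and duplicate libraries all depend on which fragments survived preparation. If the outermost DNA was poorly recovered, they can all agree on a position inside the genome's true end. Support for the 75 bp figure is slim, so leave your coordinates unshifted and do not present it as a maximum.

Before submitting, align the repeat with any close relative whose ends are verified. That may expose a shortfall, although a match on one side does not vouch for the other.

Once you have fresh virion DNA, sequence it directly by Sanger with outward-facing primers inside the repeat, 150–250 bp from each peak. Call each end at the base before the extra A where the trace drops to about half height, then update the length.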